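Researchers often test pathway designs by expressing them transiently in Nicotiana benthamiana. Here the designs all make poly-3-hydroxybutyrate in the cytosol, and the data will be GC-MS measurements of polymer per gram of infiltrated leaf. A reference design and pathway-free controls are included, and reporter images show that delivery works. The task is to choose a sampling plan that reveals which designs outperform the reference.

Begin with what the instrument sees. Let r(t) be the net rate of polymer formation per gram of leaf. The content at harvest time T is approximately P(T) = ∫ r(t) dt, taken from 0 to T.

Reporter brightness hints at when r is high, typically around days 3–5. However, P keeps rising for as long as r is positive, so its maximum need not coincide with the expression peak.

Next, introduce the quantification limit, L. A ratio between two designs is meaningful only if both values exceed L and the control background. Because r is small in the cytosol, even a twofold difference can appear as two blanks on day 5. Harvesting early to avoid possible toxicity therefore risks losing the comparison.

It follows that you should sustain r and increase T. Re-infiltrate the marked areas, including controls, with identical fresh mixtures on day 5. Harvest on day 13, record damage, and check the reference against L and background before ranking.

The argument does not establish these dates as optimal. Test intermediate harvests or a single infiltration before dropping either measure.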